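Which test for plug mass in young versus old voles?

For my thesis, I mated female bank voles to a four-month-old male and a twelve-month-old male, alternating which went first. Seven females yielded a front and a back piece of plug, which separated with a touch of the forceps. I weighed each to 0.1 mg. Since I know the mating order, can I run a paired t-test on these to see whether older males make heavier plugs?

Record both males' plug masses as missing for those seven females, and report that you excluded them. Pieces that separate easily can still be mixed: the one at the cervix may include both males' material, while the back one is only a portion of the second male's. No test on those weights can untangle that. Compare ages using one single mating per male, after a week or more of rest. Seminal vesicle mass is another option, provided you verify that it tracks single-male plug mass in your voles.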